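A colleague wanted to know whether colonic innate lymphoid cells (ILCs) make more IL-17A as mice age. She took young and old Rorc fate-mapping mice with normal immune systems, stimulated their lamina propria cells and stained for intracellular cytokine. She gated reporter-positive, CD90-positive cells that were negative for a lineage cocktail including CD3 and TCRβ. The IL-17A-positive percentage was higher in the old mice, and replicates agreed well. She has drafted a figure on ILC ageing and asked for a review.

Repeat the stain with CD5, preferably in a separate channel, and remove CD5-positive cells before scoring IL-17A. Roughly 40–80% of a gate like hers can be T cells, so the apparent age effect could reflect a change in their number or activity.

αβ T cells carry the Rorc reporter and far outnumber ILCs. Some downregulate CD3 and their receptor together, and a shared dump channel makes these dim cells hard to see. They express CD90 and can make IL-17A. Agreement between replicates is no protection, since the same leak can occur in every mouse. CD5 stays high on these cells and reveals them.

She should proceed in this order.

1. Stain fresh samples from both ages for CD3, TCRβ and CD5 alongside the other markers.
2. Select live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, reporter-positive events.
3. Set the CD5 boundary using a fluorescence-minus-one control and each sample's own T cells, then keep the negative events.
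4. Record the CD5-positive fraction, f, for each colon, and multiply the apparent ILC frequency by (1 − f). Typical values rest on limited evidence and cannot replace her own.
5. Score IL-17A directly within the CD5-negative cells. Scaling the old cytokine percentage will not work, because the two fractions may respond differently.
6. Check identity by sorting both fractions from unfixed samples. Compare Trac and Trdc by quantitative PCR with αβ T cells, γδ T cells and a non-T-cell control. Abundant transcripts support T cell identity without proving rearrangement. The retained cells should resemble ILCs from RAG-deficient reporter mice, whose gate should lack CD5-positive cells.
7. Include the CD5 plots, and stain RORγt if she wants to claim current ILC3s.

Until then, her figure should name the population by its markers and state that it may contain many T cells.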